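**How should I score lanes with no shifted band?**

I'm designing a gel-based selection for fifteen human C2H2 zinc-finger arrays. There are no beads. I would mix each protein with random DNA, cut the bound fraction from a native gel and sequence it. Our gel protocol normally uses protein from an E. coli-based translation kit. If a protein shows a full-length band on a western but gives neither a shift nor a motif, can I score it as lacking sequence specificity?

That score could turn an inactive preparation into a false claim about the protein. In bead-based SELEX, where immobilized protein selects DNA over repeated rounds, human C2H2 arrays yield motifs under a fifth of the time from E. coli-based translation or HEK293 lysate, but around half the time from wheat germ extract. The failures often have perfectly good western bands.

Whether gel selections share this gap is unsettled. If they do, your kit would hide many binders, so find out before screening.

Take about a dozen C2H2 proteins whose motifs are known. Express the same eGFP fusions in your kit and in wheat germ, and include an eGFP-only control. Process them together in duplicate, keeping the library, binding buffer and gel conditions identical. Count how many expected motifs each source reproducibly recovers.

If both come up empty, examine the library and your recovery of bound DNA. Adopt wheat germ if it clearly wins, and keep the kit if it doesn't. In both cases, score empty lanes as unresolved.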